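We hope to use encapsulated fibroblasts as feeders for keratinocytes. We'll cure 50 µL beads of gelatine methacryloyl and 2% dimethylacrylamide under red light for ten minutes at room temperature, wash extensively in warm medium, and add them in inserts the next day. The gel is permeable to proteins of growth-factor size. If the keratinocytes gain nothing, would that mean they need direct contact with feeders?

Trapped growth factors would be most people's objection, but your gel lets such proteins through. The weaker assumption is that cells emerge healthy from a polymerisation halted early. Setting doesn't use up toxic reactants, and even thorough washing cannot undo damage inflicted before they leave. Most of your dimethylacrylamide may be unreacted when the warm medium arrives. The beads could thus hold too few living feeders, and weak secretion would look like a need for contact.

Low temperature strongly limits this monomer's toxicity, probably by slowing its passage into cells, and speed is no substitute. Hold the beads at 4 °C through curing and two ten-minute washes of 3 mL each, allowing longer for thick beads. Exchange the medium before warming, and verify survival on days 1 and 7. As a chill before curing can make these gels stiffer and perhaps slow release, keep it the same length each time, measure stiffness and reconfirm permeability.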